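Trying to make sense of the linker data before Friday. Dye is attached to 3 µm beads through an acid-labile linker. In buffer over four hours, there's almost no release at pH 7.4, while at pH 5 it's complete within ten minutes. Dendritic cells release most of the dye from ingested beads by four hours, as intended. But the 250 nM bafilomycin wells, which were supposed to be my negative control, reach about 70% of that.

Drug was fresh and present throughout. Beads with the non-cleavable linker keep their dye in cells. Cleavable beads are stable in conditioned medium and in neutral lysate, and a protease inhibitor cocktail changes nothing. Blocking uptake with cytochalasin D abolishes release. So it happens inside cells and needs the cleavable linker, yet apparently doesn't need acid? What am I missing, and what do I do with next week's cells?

It probably still needs acid. Even at high doses, bafilomycin can leave dendritic cell phagosomes mildly acidic. This varies between systems, so measure pH before trusting it as a negative control. Your endpoint also hides partial inhibition. If cleavage slows tenfold per pH unit, a reaction finishing in ten minutes at pH 5 still finishes in about 100 minutes at pH 6. Untreated cells plateau early while treated cells catch up.

1. Before Friday, run buffer time courses at 37 °C at pH 5.5, 6, 6.5 and 7 to see what gives 70% in four hours.
2. Next week, spin beads onto cells, pulse for 15 minutes, wash, and sample at 0, 15, 30, 60, 120 and 240 minutes. Compare initial rates per ingested bead.
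3. Compare vehicle, bafilomycin preincubated for an hour, and bafilomycin plus 20 mM ammonium chloride to neutralise any remaining acid. Keep ammonium chloride in washes and reading buffer, because its effect reverses within minutes.
4. Measure pH in parallel using non-cleavable beads carrying FITC and Alexa 647, calibrated with nigericin in high-potassium buffers. Look for any fall from the starting pH in the bafilomycin wells.

If release matches the buffer rate at the measured pH, the linker is fine, and whichever treatment holds pH above 7 becomes your negative control. If it persists in demonstrably neutral phagosomes, test oxidation with 5 µM DPI, since lysate wouldn't reproduce the oxidative burst.

For Friday, I'd report intracellular, linker-dependent release, with acid dependence still to be confirmed.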